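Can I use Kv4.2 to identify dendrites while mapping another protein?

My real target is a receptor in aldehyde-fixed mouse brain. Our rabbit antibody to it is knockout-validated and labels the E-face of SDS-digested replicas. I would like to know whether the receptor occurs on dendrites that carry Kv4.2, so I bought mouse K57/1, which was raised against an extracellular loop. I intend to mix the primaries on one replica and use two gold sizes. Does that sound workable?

Best answer: Plan on matched complementary replicas. In aldehyde-fixed rodent brain, expect K57/1 on the protoplasmic face (P-face), even though its immunogen suggests the exoplasmic face (E-face). Any patch of membrane in a single replica shows only one face, so your two labels could appear mutually exclusive even if the proteins share every dendrite.

Support for this behavior is qualitative and comes from amygdala, and its cause is unresolved. Verify it in your region by applying K57/1 alone and surveying both faces. Alongside, run an antibody to the intracellular Kv4.2 C-terminus and identically prepared Kv4.2 knockout tissue, ideally with an independent cell marker. P-face gold that mirrors the C-terminal pattern and is missing from the knockout is specific. Peroxidase staining of permeabilized sections gives a further check, and should put the product inside dendrites.

Once that is confirmed, retain both halves of each fracture and locate the same dendrite in each. Read Kv4.2 from its P-face and the receptor from the matching E-face. If you change clone or fixation, determine the face again.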